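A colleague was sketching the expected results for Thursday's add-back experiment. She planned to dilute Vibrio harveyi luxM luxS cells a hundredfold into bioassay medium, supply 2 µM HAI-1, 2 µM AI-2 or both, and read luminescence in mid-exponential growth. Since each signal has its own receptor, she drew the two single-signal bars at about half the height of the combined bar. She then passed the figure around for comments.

The HAI-1 bar is far too tall. Redraw it on a logarithmic axis near 0.1% of the AI-2 bar. At this reading, AI-2 is absent from that culture and CAI-1 is probably scarce, so their receptors keep the shared pathway repressing light. Bright overnight HAI-1 responses would be a poor guide, since they may include the cells' accumulated CAI-1. To show HAI-1's contribution, add 0.1 µM to 0.25 µM AI-2 and expect roughly twice the light. Findings elsewhere are mixed, so test the revised prediction by reading Thursday's plate both early and overnight.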